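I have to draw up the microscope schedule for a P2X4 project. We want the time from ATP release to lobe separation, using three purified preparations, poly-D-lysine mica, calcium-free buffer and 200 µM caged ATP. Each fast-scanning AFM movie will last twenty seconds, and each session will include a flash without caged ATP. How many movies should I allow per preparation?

UV damage is the obvious worry, but the flash-only runs should reveal that.

My count depends on how many particles respond per movie, and we would be gluing down the very thing we want to see move. Strong adhesion can hold back a molecule's parts, and an adhesive can also trap the ligand. One or both probably explain why P2X4 on polylysine takes minutes even with 1 mM ATP. With at most a fifth of that dose and twenty seconds, I would be scheduling blank movies, and replication would only make three good preparations look dead.

I'll budget for loosely attached receptors instead, since they respond in seconds. Each sample needs 30 minutes for bare mica under 1 M KCl, 10 mM Tris-HCl, pH 8.0, a rinse into imaging buffer, and about 30 minutes for adsorption. A pilot session on that surface will set the movie count. The particles will drift, so I need enough movies to locate, align and average about ten at every time after uncaging, for each preparation.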